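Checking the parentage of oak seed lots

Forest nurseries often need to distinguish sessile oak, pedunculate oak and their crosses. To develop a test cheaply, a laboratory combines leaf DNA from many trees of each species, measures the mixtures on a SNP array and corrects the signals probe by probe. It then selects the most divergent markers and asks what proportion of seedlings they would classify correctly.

Simulating directly from these frequencies risks overstating accuracy. Rare shared alleles may read as absent, inflating Fst in validation pools too. Because the size of this bias is poorly established, measure it: genotype some trees individually and pooled, and compare Fst against one reference population.

Next, substitute 0.025 for 0 and 0.975 for 1. For each species, replace every frequency f with the first Beta(kf, k(1 − f)) draw closer to the other species' value. Begin at k = 200, decreasing it until the reduction in panel Fst covers the measured bias. Simulate seedlings from these deliberately conservative frequencies.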